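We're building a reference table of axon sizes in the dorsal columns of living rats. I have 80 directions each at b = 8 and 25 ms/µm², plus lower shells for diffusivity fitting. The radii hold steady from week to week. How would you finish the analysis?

Steady values can still include glia, so test whether two estimators agree. From each strong shell, take segment-averaged, normalized harmonic norms of order zero (spherical mean, SM) and two (spherical variance, SV).

Solve r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) for both y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3), using κ = 7γ²G²δ/(48D₀), your fitted D∥ and D₀ ≈ 2.5 µm²/ms.

Purely axonal signal should give matching answers. If they differ beyond noise and diffusivity uncertainty, tabulate both as effective MR radii. SV rejects somas, yet glial branches can enlarge both estimates, generally SM more.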